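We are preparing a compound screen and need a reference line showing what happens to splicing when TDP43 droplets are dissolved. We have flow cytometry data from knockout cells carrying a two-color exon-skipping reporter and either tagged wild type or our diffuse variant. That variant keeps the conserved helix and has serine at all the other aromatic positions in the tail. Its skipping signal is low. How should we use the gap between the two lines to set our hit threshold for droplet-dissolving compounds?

Your diffuse variant is missing the two tryptophans that flank the helix. They help TDP43 skip exons even though droplets survive their removal, so an intact helix does not make this a clean reference. A threshold based on it would select compounds that damage splicing and could miss those that only dissolve droplets.

Rebuild the reference before choosing a cutoff.

1. Make a variant in which serine replaces just the phenylalanines of the disordered C-terminal segments. Retain the helix, tyrosine and tryptophans. Expect this smaller change to prevent condensation with little loss of skipping.
2. Add a variant altered only at the two tryptophans, as a control for impaired splicing with droplets present. Carry wild type, a tail deletion and an RNA-binding deletion alongside it.
3. Score condensation by microscopy at equal nuclear abundance. Then confirm it with purified full-length protein at concentrations spanning the physiological value of about 5 micromolar. Include samples with and without RNA, as small amounts can bring back some condensation.
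4. In the flow data, calculate skipping signal divided by constitutive signal for each cell. Bin cells by tagged TDP43 level and compare lines within each bin.
5. Verify the comparison on endogenous exons in stable lines expressing roughly normal amounts, since reporters can exaggerate defects.
6. Take the difference between wild type and the phenylalanine variant as your best estimate of the effect of losing droplets. If it is close to well-to-well noise, no splicing threshold will identify the compounds you want. Screen by imaging condensation instead, and use the reporter to flag compounds that harm splicing.

Plan for that last outcome, but measure it in your screening line, because the evidence comes from one cultured cell line. It also cannot tell you whether dissolving droplets is harmless in neurons or whether tiny assemblies remain.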